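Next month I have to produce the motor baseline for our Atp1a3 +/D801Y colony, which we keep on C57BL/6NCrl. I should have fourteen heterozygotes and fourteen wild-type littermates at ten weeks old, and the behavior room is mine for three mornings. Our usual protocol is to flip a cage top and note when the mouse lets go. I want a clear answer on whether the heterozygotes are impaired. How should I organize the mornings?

The allele and background are what stand out. D801Y heterozygotes on C57BL/6NCrl show no significant difference from wild types in cage-top time, yet on a thin rod they fall much sooner, struggle to raise their hindlimbs and seldom last a minute. Our usual protocol would pass them as normal, so every mouse needs both tests.

Beforehand, I'll fix a metal rod, 3 mm in diameter and 36 inches long, between two posts so that it sits 24 inches above padding. It differs from the grid in support, height and movement demands all at once, and I can't credit any one of those, so I won't improvise a lower or shorter version.

On the first morning, half of each genotype will do the cage top and half the rod. They will rest overnight and swap on the second.

For the cage top, I'll use a 60-second limit and film with paws and tail visible. Besides fall time, I'll score movement, hind paw hooking and tail wrapping. Wild types usually roam the grid, whereas the mutants move less and sometimes hook and wrap, which probably helps them stay on.

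For the rod, I'll give three trials of up to 60 seconds and note fall time, hindlimb lifting and travel. Wild types typically inch upside down toward a post. I must log arrival as a success, or my best performers will look like early fallers.

If the heterozygotes fall sooner from the rod but not the grid, I'll record a motor deficit. I can't call it weakness on that basis, since poor coordination, poor trunk control or dystonia could also explain it. I'll keep the third morning for grip meter readings and, after a rest, a grid hang of several minutes to see whether the cutoff conceals an endurance difference.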